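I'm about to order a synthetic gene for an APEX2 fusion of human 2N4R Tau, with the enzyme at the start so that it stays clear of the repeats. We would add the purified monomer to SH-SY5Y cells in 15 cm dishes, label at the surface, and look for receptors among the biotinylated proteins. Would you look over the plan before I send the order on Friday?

Change the order so that APEX2 sits at Tau's C-terminus. Although the N-terminus is far from the repeats in sequence, APEX2 there can abolish binding to your cells, leaving the screen blind to receptors. The C-terminal fusion binds dose-dependently.

Before growing the large dishes, treat small wells with fusion, untagged Tau or free APEX2, each near 200 nM, for 30 minutes at 4 °C. Wash cold and blot what stays, including inputs and untreated cells. Scale up only if the fusion keeps pace with untagged Tau and exceeds the free enzyme.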